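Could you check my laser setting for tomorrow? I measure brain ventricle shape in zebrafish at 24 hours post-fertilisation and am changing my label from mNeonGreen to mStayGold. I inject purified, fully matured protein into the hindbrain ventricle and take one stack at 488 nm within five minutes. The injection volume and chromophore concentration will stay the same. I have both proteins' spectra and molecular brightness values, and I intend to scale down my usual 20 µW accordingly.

Go ahead with that scaling. The time to distrust molecular brightness is when the fish must produce the label. With membrane-targeted, codon-optimised mRNA, for example, mStayGold is only about as bright as mNeonGreen in day-old embryos, and cutting the power leaves the image underexposed. Signal there also depends on how much protein folds, matures and survives.

You are delivering a known amount of already fluorescent protein into a fluid space and imaging within minutes. The embryo has nothing to synthesise or mature, and little time to clear it, so purified-protein values are a reasonable guide.

For each protein, multiply the peak extinction coefficient by the fraction of peak excitation at 488 nm, the quantum yield and the fraction of emission your filter collects. Divide the mStayGold result by the mNeonGreen result, and then divide 20 µW by that ratio. Keep the gain, pinhole, zoom and dwell time as they were. Look at the first stack for adequate signal and clipped pixels, as you would on any day, and carry on with the series.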